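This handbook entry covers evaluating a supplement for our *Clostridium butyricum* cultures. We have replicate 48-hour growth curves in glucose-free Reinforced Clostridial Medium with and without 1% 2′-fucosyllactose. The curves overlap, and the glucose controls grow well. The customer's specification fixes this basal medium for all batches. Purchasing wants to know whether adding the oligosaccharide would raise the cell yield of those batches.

1. Identify the question. A medium can hide sugar use, so declaring a strain a non-user requires a second medium and a residual-sugar measurement. Here, only yield in the specified broth matters, so that broth suffices.
2. Compare cell yields with and without the supplement against replicate variation, because this directly measures the benefit being purchased.
3. If they are indistinguishable, advise against buying it. Record "no yield gain in glucose-free Reinforced Clostridial Medium", which keeps the conclusion within what was tested.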